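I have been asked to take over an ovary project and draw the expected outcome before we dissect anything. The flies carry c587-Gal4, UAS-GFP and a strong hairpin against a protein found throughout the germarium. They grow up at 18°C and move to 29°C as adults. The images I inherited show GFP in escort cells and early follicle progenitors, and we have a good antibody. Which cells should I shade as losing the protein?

My first impulse is to trace the green cells, but that would probably leave out the cap cells. Too little Gal4 to give visible GFP may still make enough hairpin to silence a gene. Also, c587 is active in most larval somatic precursors, and I cannot count on cool rearing to prevent early loss or on adult cap cells to replace the protein.

So I will draw escort cells as strongly depleted, early follicle cells as depleted, and cap cells as reduced, possibly to undetectable levels. Germ cells stay normal. The terminal filament gets the label "presumably retained, unverified."

Then I need to stain on our exact temperature schedule, identifying cap and escort cells by PZ1444, shape and position. For each cell type, I will subtract background and divide knockdown intensity by control intensity. Germ cells will be my staining reference. I will also try an independent hairpin and stain some flies before the shift.

The cap cell evidence is qualitative and covers few proteins, so my drawing gets no percentages. Until the staining says otherwise, any phenotype could involve cap cells.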